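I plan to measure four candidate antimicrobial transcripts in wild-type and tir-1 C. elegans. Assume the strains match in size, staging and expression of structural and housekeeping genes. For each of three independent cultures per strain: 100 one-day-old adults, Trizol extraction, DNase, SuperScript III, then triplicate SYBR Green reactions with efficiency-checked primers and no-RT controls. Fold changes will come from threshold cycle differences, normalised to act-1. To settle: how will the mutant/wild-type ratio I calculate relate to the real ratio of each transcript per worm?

The calculated ratio equals the true per-worm ratio divided by the mutant/wild-type ratio of act-1 per worm. With size, staging and structural gene expression matched, that divisor is about one. Any amplification of closely related actin transcripts would also be equal between strains and would cancel.

One possible limit is reagent capacity. Roughly, 100 adults yield 1–3 µg of RNA, against a capacity of about 5 µg in a standard SuperScript III reaction, so saturation is unlikely. Losses during extraction affect target and reference together, while transcript-specific differences in reverse transcription cancel when the same transcript is compared between strains.

The opposite risk is running out of template, since loss of tir-1 can strongly reduce antimicrobial gene expression. If each well receives about 1% of the preparation, it holds one worm's worth of RNA. Allowing roughly 10–30% combined recovery and conversion, a transcript at 10,000 copies per worm supplies 1,000–3,000 templates. Even a twentyfold fall leaves 50–150, above the ten or so at which sampling noise becomes serious. Only a very rare or almost abolished transcript would approach that floor, and it would reveal itself through late, scattered threshold cycles.

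The calculated mutant/wild-type ratio should therefore approximate the real ratio per worm for each transcript, with no expected systematic bias. With efficiencies near 100%, it is 2 raised to the power of −ΔΔCt; otherwise, the measured efficiencies should be used.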